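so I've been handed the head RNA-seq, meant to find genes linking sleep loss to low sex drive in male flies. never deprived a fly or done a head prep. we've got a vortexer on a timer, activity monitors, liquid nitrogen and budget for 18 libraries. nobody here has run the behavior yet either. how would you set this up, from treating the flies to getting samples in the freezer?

I'd shake for 16 hours, since one 12 hour night can leave courtship intact. Strains may differ, so confirm the drop before spending any libraries.

1. Pilot 5 day old, isolated virgin males in monitors, vortexing for 5 seconds at random within every 20 seconds from lights-off until four hours after lights-on. Aim for over 90% sleep loss and check for rebound in spare males.
2. Include undisturbed males and a stress control shaken for 10 seconds in every 20 over just the last 8 hours. This matches total shaking and end time with less sleep lost.
3. Score courtship blind 30 minutes after shaking ends, about 30 males per group. If deprived males still walk but court less than both controls, collect six independent batches of each group.
4. Snap-freeze 30 to 50 untested males per sample, without CO2, all at that same test time, because clock-driven expression shifts quickly.
5. Vortex frozen tubes to detach heads, separate them using chilled 710 and 425 µm sieves, and store at −80 °C.

Practise the prep and RNA extraction on spare flies, never letting heads thaw.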